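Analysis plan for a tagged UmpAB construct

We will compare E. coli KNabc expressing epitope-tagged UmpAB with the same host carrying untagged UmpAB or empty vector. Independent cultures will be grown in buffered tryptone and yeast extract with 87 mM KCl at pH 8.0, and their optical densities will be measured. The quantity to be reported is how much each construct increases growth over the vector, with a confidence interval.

Choice of medium. At pH 8.0, 87 mM KCl allows KNabc to grow without a cloned antiporter. That is a problem when constructs must be classified by growth versus no growth, and such screens should omit the KCl. Our outcome is the size of an advantage over the vector, for which the usual medium works. We will keep it.

Cultures. Each replicate will begin from a separate colony. Starters will be grown at pH 7.0 to an OD600 of 1.0 and diluted 1:100 into one batch of test medium. Every run will contain all three strains, with parallel cultures at pH 7.0 to reveal any general growth defect.

Measurement. We will read OD600 after 24 hours at 37 °C and subtract a sterile medium blank. Dense samples will be diluted into the instrument's linear range, and their readings will be multiplied by the dilution factor.

Calculation. Within each run, we will subtract the mean vector density from the mean density for each construct. We will average those differences across runs and calculate 95% confidence intervals, treating the run as the unit of replication. Tagged and untagged UmpAB will be compared in the same way.

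Control behaviour. We expect the vector strain to grow and untagged UmpAB to grow better. Turbid vector cultures will therefore be accepted as the baseline. We will not move to pH 8.5 to clear them, since that can also halt a strain with a working antiporter. If untagged UmpAB shows no advantage, we will check the strain and medium before interpreting the tagged version.

Reporting. The estimates will be described as growth advantages, with individual culture readings plotted beside them. We will run the comparison as proposed, at pH 8.0 with 87 mM KCl.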